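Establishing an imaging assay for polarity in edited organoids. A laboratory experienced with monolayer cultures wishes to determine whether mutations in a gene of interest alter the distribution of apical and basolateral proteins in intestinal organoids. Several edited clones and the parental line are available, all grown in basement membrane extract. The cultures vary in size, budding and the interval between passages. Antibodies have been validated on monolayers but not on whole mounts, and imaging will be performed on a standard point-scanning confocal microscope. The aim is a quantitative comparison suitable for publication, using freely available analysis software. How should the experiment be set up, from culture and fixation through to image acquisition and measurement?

Compare stage-matched organoids using blinded apical-to-basolateral intensity ratios.

1. Synchronise parental cultures and three clones for two passages, then sample on day three.
2. Remove matrix with cold recovery solution and fix immediately (4% PFA, 30 minutes), before polarity can invert.
3. Permeabilise with 0.5% Triton, block and stain overnight, including phalloidin and DAPI. First validate antibodies on parental whole mounts, using cryosections if penetration fails.
4. Clear in fructose-glycerol and mount with spacers.
5. Image equatorial planes with a 40× immersion objective, one Airy unit and identical, unsaturated settings.
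6. In Fiji, measure background-subtracted membrane intensities using phalloidin outlines. Analyse about 15 similarly sized organoids per line, separating buds from cysts.
7. Repeat across three passages, using each clone's passage means for statistics, since individual cells are not independent.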